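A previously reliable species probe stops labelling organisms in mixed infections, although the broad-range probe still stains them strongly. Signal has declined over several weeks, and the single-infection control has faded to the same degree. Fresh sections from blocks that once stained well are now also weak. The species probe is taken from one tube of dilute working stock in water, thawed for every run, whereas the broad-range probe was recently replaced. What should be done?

Replace the working stock of the species probe, which has most likely degraded. Dilute oligonucleotide in unbuffered water is vulnerable to nucleases, adsorption to plastic and repeated thawing, and a fluorescent label also suffers from light. The fading single-infection control argues against competition between species, while the fresh sections and strong broad-range signal largely clear the tissue and shared reagents.

Make a new dilution from the concentrated master stock, or reorder if none remains. Run old and new dilutions side by side at the usual concentration on adjacent sections of a block that once stained well, with broad-range and no-probe controls. If the new dilution restores the signal, discard the old tube. Avoid compensating with extra probe or lower stringency, which risks labelling the other species.

If both are weak, the master may also have deteriorated, so order a new synthesis. While waiting, make fresh hybridization and wash buffers with new formamide, and check the oven and bath with an independent thermometer. A drift in stringency can weaken one probe while sparing another. If the two probes use different labels, also replace the antibody or substrate specific to the species probe, or check its fluorescence channel with a known bright slide.

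From now on, store the master at about 100 µM in TE at −20 °C, with single-use working aliquots in low-binding tubes, protected from light if fluorescent. Aliquot the new broad-range probe too, since it may only look healthier because it is younger. Photographing the control at fixed settings in each run will reveal any future decline early.

Finally, repeat the specimens scored negative or weak since the control last looked normal, because mixed infections may have been misread as single ones. Species-specific PCR on curls from those blocks can settle urgent cases.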